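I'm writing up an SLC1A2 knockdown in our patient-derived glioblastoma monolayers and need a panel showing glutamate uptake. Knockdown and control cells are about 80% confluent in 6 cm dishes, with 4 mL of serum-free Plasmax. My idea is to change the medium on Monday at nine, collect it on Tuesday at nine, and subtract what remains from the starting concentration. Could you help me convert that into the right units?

Cultures like these can consume their entire 100 µM or so of glutamate by noon, leaving about 21 hours with hardly any. Tuesday's sample would then measure Monday's ration and could conceal a real knockdown effect. Not every lab finds this, so test your dishes at feeding and 0.5, 1, 2, 3, 6 and 24 hours later, including dishes without cells. Fit only the early linear drop, adjusted for those blanks. Your panel should show nmol/hour/mg, calculated as µM lost per hour × 4 mL ÷ mg protein.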